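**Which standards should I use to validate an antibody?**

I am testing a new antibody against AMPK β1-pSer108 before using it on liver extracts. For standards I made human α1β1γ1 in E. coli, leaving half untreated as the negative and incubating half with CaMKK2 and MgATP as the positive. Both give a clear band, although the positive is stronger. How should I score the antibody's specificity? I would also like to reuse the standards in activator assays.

Bands like these arise because wild-type AMPK phosphorylates its own Ser108 during bacterial expression, even without pThr172. Expect around half the molecules in your negative to carry the phosphate. A perfectly specific antibody would detect both lanes.

Make the negative from α1-C176S, changing the cysteine two residues after Thr172. Expressed without an upstream kinase, it should lack pSer108 with no phosphatase treatment. Make its matching positive by incubating some with CaMKK2 and MgATP until pThr172 and pSer108 plateau. Load equally, probe total β1 too, and look for a phospho-specific band only after treatment.

The evidence for C176S is thin and your antibody is unproven, so verify the standards by mass spectrometry. Do not assume the mutation gives a negative in liver cells, where upstream kinases are present.

Kinase-dead D141A also makes a blot negative, but it cannot serve in your activator assays. Untreated C176S can. Expect a weak response to A-769662 alone, because pSer108 stabilises its pocket, but synergistic activation when you add AMP.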